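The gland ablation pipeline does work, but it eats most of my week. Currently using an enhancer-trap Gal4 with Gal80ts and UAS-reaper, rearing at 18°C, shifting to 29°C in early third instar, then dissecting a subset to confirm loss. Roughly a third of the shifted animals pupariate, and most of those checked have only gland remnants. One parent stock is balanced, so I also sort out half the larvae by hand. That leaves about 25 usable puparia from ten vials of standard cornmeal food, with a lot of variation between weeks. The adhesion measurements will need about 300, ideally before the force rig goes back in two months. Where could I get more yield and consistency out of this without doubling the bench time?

I'd go after the two thirds that never pupariate. Larvae can pupariate without glands on soft food, so your enhancer trap is probably killing other tissue too. Cross it to UAS-GFP and look at the gut and nervous system. Also count the balancer siblings in one shifted batch: if they do badly too, fix crowding, drying food or an overheating incubator first.

This week, order a GawB-derived hsp70-Gal4 to cross to UAS-hid at 25°C, without heat shock. It is active in the glands throughout larval life, so it needs no Gal80ts or shift. Stay below 30°C to avoid inducing it everywhere, and feed fresh, moist yeast paste (equal parts dry yeast and water), since the glands probably lubricate food. Yield is uncertain, so pilot it, checking specificity with GFP, gland loss and the fraction pupariating. Avoid AB1, C147, T155 and 34B, which are lethal with hid.

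Also cross Sgs3-Gal4 directly to UAS-reaper at 25°C. It is gland-specific and comes on in mid third instar, so it needs no shift either, and homozygous parents would remove the sorting. The catch is that it starts alongside glue synthesis, so some glue may survive. Dissect about 20 wandering larvae, and try reaper plus hid or 29°C if ablation is incomplete.

In parallel, add yeast paste to your current cross, test 12-hour and 24-hour pulses at 29°C, and keep the shortest that removes the glands. Much of the weekly variation is probably age at the shift, so collect eggs for four to six hours from a cage on yeasted juice plates and seed about 50 per vial or 250 per bottle.

If the balanced stock throws healthy, fertile non-balancer flies, use those as parents. Otherwise, shift everything unsorted and genotype afterwards, using Tubby puparia if it is TM6B or your larval marker if it still shows. I wouldn't build new stocks on this deadline.

Choose a method by week three. Even at today's yield, 300 puparia means 120 vials, or roughly 25 bottles, so start expanding the parents now and plan four staggered batches as your fallback. Line the bottles with whatever substrate the rig uses so that you never have to detach a puparium. Run driver-only controls on the same food and at the same temperatures in every batch, and record animals that fall off, since losing those would hide your strongest phenotype.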